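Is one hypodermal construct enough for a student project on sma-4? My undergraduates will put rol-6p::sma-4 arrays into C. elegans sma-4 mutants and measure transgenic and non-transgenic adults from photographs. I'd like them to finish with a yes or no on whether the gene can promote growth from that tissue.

One construct can support a yes, but hardly a no. In sma-3 mutants, rol-6-driven sma-3 sometimes does nothing alone while enhancing rescue by pharyngeal constructs. That isn't established for sma-4, and findings differ from lab to lab, so have the students check. Begin with elt-3, alongside rol-6 and the native promoter, keeping cassette, dose and marker identical across several healthy lines. Stay with rol-6 if it works. If only the native construct rescues, try myo-2 plus marg-1 drivers with and without rol-6 before anyone writes "no."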